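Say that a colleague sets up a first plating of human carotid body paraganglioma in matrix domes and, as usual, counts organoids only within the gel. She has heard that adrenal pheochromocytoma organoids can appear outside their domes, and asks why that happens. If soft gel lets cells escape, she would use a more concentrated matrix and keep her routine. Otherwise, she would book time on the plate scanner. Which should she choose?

Nobody knows why those organoids form outside, so there is no basis for trusting a firmer gel to prevent it. Her routine would miss any such growth, and its occurrence in adrenal tumours is reason to check her paraganglioma.

She should book the scanner and scan a few whole wells at plating and weekly until first passage, counting outside organoids, inside organoids and dense clusters separately. If growth stays inside throughout, dome imaging suits that donor and passage. If any arises outside, she should image, feed and harvest with the whole well in mind, keeping both organoids and clusters.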